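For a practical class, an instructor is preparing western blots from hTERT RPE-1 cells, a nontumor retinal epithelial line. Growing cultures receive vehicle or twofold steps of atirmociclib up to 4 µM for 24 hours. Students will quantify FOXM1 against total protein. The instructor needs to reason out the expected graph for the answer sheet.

FOXM1 abundance reflects cell cycle position, even in cells that have stopped dividing. It is low during G1 arrest and high in G2/M. Atirmociclib inhibits CDK4 with a Ki near 1 nM, so moderate doses should deplete it. Constants for CDK2 and CDK1 are a few hundred nanomolar, so micromolar doses may trap cells later despite competing ATP. Draw a dip and then a partial climb at 4 µM. That explanation is only probable, so check this line's DNA profiles beforehand, alongside RB-deficient cells, where a strong response would implicate other targets.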